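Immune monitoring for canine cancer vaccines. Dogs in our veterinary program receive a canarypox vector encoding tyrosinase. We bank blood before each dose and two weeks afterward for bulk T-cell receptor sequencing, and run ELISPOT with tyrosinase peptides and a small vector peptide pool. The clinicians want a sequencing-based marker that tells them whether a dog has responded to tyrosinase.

1. Build the marker against sequenced dogs given empty canarypox, matched for manufacture, dose, route and visits. The carrier may shrink diversity as much as the complete vaccine, so a fall from baseline could falsely label a dog a responder.
2. Keep this group even when vector ELISPOT wells are blank. They test only one cytokine and a few peptides. Restimulation with the whole preparation broadens that test but cannot replace control sequencing.
3. Equalize read depth so samples are comparable, then obtain D = exp(−Σ p ln p), with p denoting clonotype frequency. Compare each dog's log10(D_after/D_before) across groups, crediting tyrosinase only with the additional change.
4. Compare the repertoire share held by clones above 1%, along with V and J usage, against dog-to-dog variation. These may reveal an insert effect despite matching diversity losses. Confirm candidates by multimer sorting where reagents exist.
5. Set thresholds from your own controls. Roughly tenfold losses are possible without an insert, but that estimate rests on limited mouse evidence.
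6. If controls are unavailable, report that sequencing cannot separate tyrosinase responses from carrier responses, and present ELISPOT separately.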